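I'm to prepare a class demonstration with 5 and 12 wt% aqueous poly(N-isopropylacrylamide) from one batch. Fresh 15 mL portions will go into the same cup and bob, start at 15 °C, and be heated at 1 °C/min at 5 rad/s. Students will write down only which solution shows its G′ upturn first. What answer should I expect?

These are readings taken during warming, when a sensor and its sample can be out of step. In this kind of fixture, fast ramps can put transitions too low, perhaps because the sensor falls behind. Labs differ on that, so quoting a true onset means checking a rate series on one's own instrument and using the slow plateau.

To spoil a ranking, however, the offset would have to differ substantially between runs. Mine share a fixture, fill and ramp, and both samples are mostly water. Any sensor offset should move both onsets nearly equally, and nobody is recording an absolute temperature.

I'll run the demonstration as written. The upturn, a pre-gel onset that can come before gelation and clouding, falls with increasing concentration over this range, so I expect the 12 wt% solution to go first.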